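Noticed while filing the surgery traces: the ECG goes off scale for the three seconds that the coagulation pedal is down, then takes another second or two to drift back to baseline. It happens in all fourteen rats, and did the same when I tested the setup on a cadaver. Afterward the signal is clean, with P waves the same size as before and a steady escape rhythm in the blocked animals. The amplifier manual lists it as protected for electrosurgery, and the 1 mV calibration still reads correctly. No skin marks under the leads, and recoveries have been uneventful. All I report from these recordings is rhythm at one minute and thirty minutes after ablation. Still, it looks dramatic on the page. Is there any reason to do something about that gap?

No, you can leave it as it is. The electrosurgical unit produces a voltage far larger than the ECG, so the amplifier saturates while the pedal is down, and its filters take a second or two to settle afterward. Seeing the same thing in a cadaver confirms that it is an electrical artifact.

Your checks already cover what matters. The amplifier is designed for this use, the calibration and unchanged P waves show that it recovers properly, and there is no sign of burning at the leads. The trace is back long before your one-minute reading, so neither reported time point is affected.

File the recordings unedited and keep your current settings. If one goes into a figure, label the gap as electrosurgical artifact. It also makes a handy marker of when each burn occurred.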